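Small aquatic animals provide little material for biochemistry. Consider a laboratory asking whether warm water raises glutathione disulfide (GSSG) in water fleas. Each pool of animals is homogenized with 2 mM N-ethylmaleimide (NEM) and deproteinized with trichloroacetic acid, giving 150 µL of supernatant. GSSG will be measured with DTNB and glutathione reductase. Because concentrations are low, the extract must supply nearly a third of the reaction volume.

The signal in this assay is a rate: reductase recycles glutathione, which repeatedly reacts with DTNB to produce color. Anything that slows the enzyme therefore resembles a shortage of GSSG. NEM is one such inhibitor and must be extracted, but the extracting solvent can be another, probably because some dissolves in the sample. Customary dichloromethane costs about half the rate. Chloroform is worse, and ethyl acetate worse still. Matched standards correct the bias without recovering the sensitivity.

Use 1-octanol, which barely dissolves in water and preserves about 95% of the rate. Shake the supernatant with 750 µL for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper layer. Extract three times altogether. No evaporation is required.

Neutralize to pH 7.4, add DTNB and NADPH to 0.15 mM each, and start with reductase at 0.2 U/mL. Follow A412 for two minutes, subtract the blank slope, and divide by the calibration slope from identically processed standards. Since this procedure was developed for blood, verify precision and spike recovery in water flea homogenate.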